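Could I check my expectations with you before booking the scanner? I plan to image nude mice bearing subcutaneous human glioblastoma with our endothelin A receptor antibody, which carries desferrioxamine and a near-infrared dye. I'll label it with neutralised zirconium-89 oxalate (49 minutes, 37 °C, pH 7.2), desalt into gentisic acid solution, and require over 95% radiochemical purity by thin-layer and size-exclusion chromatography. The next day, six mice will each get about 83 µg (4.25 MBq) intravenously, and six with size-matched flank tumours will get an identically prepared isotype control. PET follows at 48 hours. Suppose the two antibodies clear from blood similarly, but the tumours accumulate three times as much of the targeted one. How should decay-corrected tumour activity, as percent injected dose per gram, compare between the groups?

If your result were misleading despite good purity checks, I would look first at what happens after those checks. Overnight radiolysis could damage the antibody or release zirconium. However, your specific activity is modest, about 51 MBq/mg, and gentisic acid protects against this. Substantial loss is unlikely, and repeating the thin-layer check before injection would reveal any release. Desferrioxamine also loses some zirconium in vivo, but over 48 hours this is limited, goes mainly to bone and should be similar in both groups.

The other candidate is the image measurement. Partial-volume losses lower apparent uptake, but they should scale both groups similarly in size-matched flank tumours. Tracer in tumour blood adds a shared signal that pulls the ratio towards one. With blood occupying roughly a few percent of tumour volume, that should compress the ratio only modestly.

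You should therefore see about three times the decay-corrected percent injected dose per gram in the targeted group, perhaps slightly less. For illustration, 4% with the isotype would correspond to about 12% with your antibody. Around 65% of the zirconium-89 remains undecayed at 48 hours, which leaves ample signal, so I would book the scanner.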